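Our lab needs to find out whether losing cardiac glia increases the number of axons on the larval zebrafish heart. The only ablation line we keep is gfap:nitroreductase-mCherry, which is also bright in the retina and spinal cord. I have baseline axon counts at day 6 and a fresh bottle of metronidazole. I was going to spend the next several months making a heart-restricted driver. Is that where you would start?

I would first try your existing fish, injecting metronidazole through the caudal vein. Soaking them would hit central glia as well, whereas injection can deplete the heart with no detectable retinal loss. Do not let a whole-body dilution estimate deter you, because the drug passes through the heart before spreading. What later enters nervous tissue may be too dilute to ablate.

Add a nuclear reporter for cell counts, and test single and daily doses over days 3 to 5 alongside vehicle injections. Begin with roughly eight larvae per group. At day 6, subtract background and compute mCherry loss in heart and retina as 1 − treated mean / vehicle mean. Keep the mildest regimen that works in the heart, cutting back if the retina fades too.

Partial retinal loss has not been ruled out, so size that comparison at 16 × (standard deviation / smallest important difference)² per group and examine its confidence interval. Check the brain and spinal cord yourself. Then verify any increase in axons with a separately controlled laser ablation.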